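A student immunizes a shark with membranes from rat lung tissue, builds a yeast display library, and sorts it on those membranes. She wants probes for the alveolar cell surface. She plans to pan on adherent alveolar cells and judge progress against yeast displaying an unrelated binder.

**What could her control miss?** Tissue membranes can carry matrix and monolayers deposit it, so matrix binders could dominate while easily beating the unrelated clone.

**What should she change?** From round one onward, she should incubate the yeast on decellularized matrix made by those alveolar cells, then pan the unbound fraction on live cells. Collagen alone lacks most matrix antigens.

**How can she tell whether it works?** Evidence is limited, so she should calculate recovered over applied yeast on each substrate, continuing until cell recovery far exceeds both matrix recovery and her control.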